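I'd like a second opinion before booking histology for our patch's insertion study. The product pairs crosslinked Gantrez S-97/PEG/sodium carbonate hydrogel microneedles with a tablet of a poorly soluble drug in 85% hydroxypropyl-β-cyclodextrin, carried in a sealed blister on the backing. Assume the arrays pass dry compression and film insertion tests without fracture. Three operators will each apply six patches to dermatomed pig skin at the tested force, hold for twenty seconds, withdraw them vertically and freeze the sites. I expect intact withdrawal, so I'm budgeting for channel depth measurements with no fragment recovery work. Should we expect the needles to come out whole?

Crosslinked Gantrez needles are designed to swell without dissolving, so the normal expectation is that they come out whole. What would have to happen for these to stay behind?

Could the cyclodextrin weaken them? A tablet with that much of it could form a concentrated solution once wet. That solution might enter the hydrogel and change its swelling or strength. But fluid would first have to cross the needles and baseplate, then dissolve the tablet. Here the tablet sits in a sealed blister, and the application lasts twenty seconds. I see neither the contact nor the time for that interaction.

What about the sodium carbonate? It reduces ester crosslinking and lets the network swell much more. A heavily swollen gel is softer and could tear on removal. That might matter after hours of wear. In twenty seconds, I expect only early surface hydration, with most of each needle still stiff. There should also be too little swelling to anchor the tips.

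Could they snap while dry instead? That is the more relevant failure at this timescale. But the arrays are assumed to survive both compression and film insertion, and the operators will use the tested force. Pig skin is less uniform than film, and three people will differ a little in technique. Still, sideways loading is the main way to break a needle during removal, and vertical withdrawal keeps it small.

Does any route to fragmentation remain convincing? I don't find one under these conditions. I expect the needles to come out whole, with high confidence for this brief application, though that does not establish removal after full wear with a wetted tablet. Book the histology and budget for channel depth measurements as planned, without fragment recovery work.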